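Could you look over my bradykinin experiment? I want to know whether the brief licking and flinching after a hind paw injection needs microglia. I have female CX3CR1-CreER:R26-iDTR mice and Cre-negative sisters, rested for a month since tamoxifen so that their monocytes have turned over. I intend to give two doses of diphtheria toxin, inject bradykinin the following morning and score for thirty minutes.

Licking scores from these mice reflect every cell population the toxin has removed. Your month of rest spares monocytes and paw skin macrophages, but resident macrophages in the dorsal root ganglia still die alongside microglia. Since both can promote pain, a next-morning deficit could overstate the role of microglia.

The ganglia refill sooner than the cord, so use that difference:

1. Give both genotypes the toxin, and call the second dose day 0.
2. Inject bradykinin and score on day 3. Ganglion macrophages should then be back at control numbers, with spinal microglia mostly missing.
3. Beforehand, check that rotarod performance and baseline touch and heat thresholds match between genotypes.
4. Afterwards, count Iba1-positive cells in each mouse's dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Divide each density by the control value. You want ganglia and skin near one and the cord far lower.

The window has little replication, so pilot it in your females first. Brain microglia are lost too, which prevents you from assigning any effect specifically to the cord.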